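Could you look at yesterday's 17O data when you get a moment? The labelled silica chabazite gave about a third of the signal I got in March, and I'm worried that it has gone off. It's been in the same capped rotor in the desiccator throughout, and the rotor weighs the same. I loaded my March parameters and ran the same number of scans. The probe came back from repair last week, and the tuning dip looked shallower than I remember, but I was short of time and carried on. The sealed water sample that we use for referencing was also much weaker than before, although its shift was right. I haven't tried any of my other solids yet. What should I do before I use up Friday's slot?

From what you describe, the probe or its setup is much the likeliest problem, and your chabazite is probably fine. The sealed water was weak too, and a dry, capped sample of unchanged mass has had little chance to lose its label. A shallow dip suggests poor matching, which reduces sensitivity and also makes your March pulses too short. The correct shift says nothing about either.

Ask for half an hour on the spectrometer before Friday, and use the water. Check that the cables, filters and preamplifier match the March arrangement, and that the probe has the right range setting or capacitor insert for 17O. Tune and match carefully, including the proton channel if you decouple. Then run a nutation at the March power and compare the 90° pulse length and the integrated signal and noise with your old values, using the same receiver gain and processing.

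If the dip and signal come back, it was simply tuning or setup. If the 90° pulse remains much longer and the signal is low even at the new optimum, suspect the probe or transmit and receive cabling. If the pulse length is normal but the signal is still weak, suspect the preamplifier or receiver path. If the dip stays shallow, don't compensate by raising the power, as you risk arcing. Send the facility manager the tuning curve and both water spectra so that they can go back to the repairer.

Once the water looks right, check the magic angle with KBr, since repairs can disturb it. Retune on the chabazite and reset its pulses, remembering that the selective 90° pulse for the central transition is about a third of the water value at the same low power. A short spectrum should then match March, scan for scan. Only if it stays weak while the water has recovered would I investigate the sample, so leave the rotor capped. If the water has not recovered by Thursday, borrow another probe or swap your slot.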